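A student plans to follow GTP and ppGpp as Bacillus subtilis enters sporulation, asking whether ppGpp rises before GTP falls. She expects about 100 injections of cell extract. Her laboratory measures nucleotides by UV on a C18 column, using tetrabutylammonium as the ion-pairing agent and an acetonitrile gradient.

**What should she watch as injections accumulate?**

She should compare a freshly thawed ppGpp standard with the new-column trace every ten injections. In E. coli work, this peak splits after 30–50 runs on at least one core-shell C18 packing. That timing has not been established for Bacillus.

**Should a split peak prompt a new column?**

No. The column affected in E. coli work is said to manage about 250 runs, and routine washing with 50 mM EDTA at pH 8.0 restores its peak. She should confirm pH tolerance and try that wash, rinsing with mostly water before and afterwards to avoid precipitation. If the standard recovers after re-equilibration, she should wash regularly. Otherwise, replacement is justified only if GTP has also deteriorated.

**Would a restored peak let her time the ppGpp rise?**

She cannot assume so. Washed C18 remains unreliable for UV quantification of ppGpp and pppGpp in E. coli extracts, and missing low levels would make a rise look late. She should measure GTP on C18 and ppGpp separately by strong anion exchange, confirming its identity in spiked Bacillus lysate.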